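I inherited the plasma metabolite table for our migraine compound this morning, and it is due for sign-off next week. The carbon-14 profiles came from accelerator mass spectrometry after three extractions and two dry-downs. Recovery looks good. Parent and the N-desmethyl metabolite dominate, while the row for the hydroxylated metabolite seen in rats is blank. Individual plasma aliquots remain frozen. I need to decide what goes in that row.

I can't enter "absent" yet. The workup could have turned the hydroxylated metabolite into the desmethyl one with every bit of label retained, and reinjecting that extract would repeat the error. I'll thaw untouched aliquots across the profiled times, precipitate once in the cold, skip drying, and promptly compare them with the old extract by high-resolution LC-MS, confirming any parent +15.995 Da peak by retention and fragments. If only fresh plasma shows it, I'll enter "circulating but unquantified" and flag desmethyl as possibly both. With only one drug as precedent, I need to look before assuming either way.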